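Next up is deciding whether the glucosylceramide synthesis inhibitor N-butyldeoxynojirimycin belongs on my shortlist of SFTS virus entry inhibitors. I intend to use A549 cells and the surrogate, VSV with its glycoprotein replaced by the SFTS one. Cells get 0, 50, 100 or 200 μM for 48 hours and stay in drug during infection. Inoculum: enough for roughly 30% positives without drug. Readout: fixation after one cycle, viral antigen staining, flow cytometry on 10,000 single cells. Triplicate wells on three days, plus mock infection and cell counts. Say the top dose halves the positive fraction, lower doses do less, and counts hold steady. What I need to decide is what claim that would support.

A cell scores positive only if the VSV core replicates after entry, so could the drug be acting there? It would have to suppress antigen production enough to push half the infected cells below the gate. Productively infected cells are normally very bright, so a modest slowdown would mostly just dim them. The drug's known targets, glucosylceramide synthase and various glucosidases, give little reason to expect strong inhibition of a cytoplasmic RNA polymerase. Its effects on glycoprotein folding would concern progeny virus, which a single cycle excludes. Steady counts also argue against general toxicity.

At 30% positives the assay is well short of saturation, so a fall to 15% means roughly half as many successful infections. Entry is the likeliest affected step, although calling the effect specific to the SFTS glycoprotein would take a comparison with VSV bearing its own G.

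I can claim dose-dependent inhibition of SFTS glycoprotein-mediated surrogate infection in A549 cells, about 50% at 200 μM, consistent with reduced entry. It goes on the shortlist as a modest inhibitor.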